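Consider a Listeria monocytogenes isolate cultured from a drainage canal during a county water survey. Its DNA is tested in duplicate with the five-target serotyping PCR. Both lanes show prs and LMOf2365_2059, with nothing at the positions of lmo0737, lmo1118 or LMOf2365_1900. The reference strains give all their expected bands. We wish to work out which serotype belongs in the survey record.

Bands report genes, whereas antigens define serotype, and the markers can change independently of the antigens. Besides prs, three histories give:

- Ordinary 1/2b, 3b or 7 carries LMOf2365_2059 alone.
- Serotype 4b carries LMOf2365_2059 and LMOf2365_1900. Subtracting the latter, as in ST782, leaves LMOf2365_2059.
- Serotype 1/2a carries lmo0737. Subtracting it and adding LMOf2365_2059 gives the same result.

All three occur in surface water, and their identical marker content means that no repeat can separate them. Assignment therefore requires independent evidence. Cluster the core genome with serotyped references, or determine both O and H antigens, before recording a serotype.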